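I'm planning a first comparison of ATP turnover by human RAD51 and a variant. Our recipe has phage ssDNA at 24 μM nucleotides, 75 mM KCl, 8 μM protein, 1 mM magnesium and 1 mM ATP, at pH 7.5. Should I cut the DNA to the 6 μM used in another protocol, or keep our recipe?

Using four times someone else's dose of activator raises the question of overshoot, since extra input can eventually cost output. In bacterial mating, surplus donors can kill the recipients they were meant to edit. RAD51 has its own downturn: too much ssDNA lowers wild-type turnover and can make a variant nearly twofold slower look normal.

That requires DNA in excess over protein, though, and yours isn't. Dividing 24 by 8 gives three nucleotides per protomer, which is just what RAD51 covers and where a comparison should start. Cutting to 6 μM would leave room for only a quarter of your protein. Keep the recipe, and run both proteins side by side at 24 μM nucleotides.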